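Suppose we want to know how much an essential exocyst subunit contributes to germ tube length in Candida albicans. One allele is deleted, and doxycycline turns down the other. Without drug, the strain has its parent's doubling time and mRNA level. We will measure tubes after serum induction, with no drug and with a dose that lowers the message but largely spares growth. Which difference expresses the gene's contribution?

Call the mean lengths W for wild type, U for untreated and R for repressed cells. Repressed cells have undergone two changes, construction and repression, so

W − R = (W − U) + (U − R).

The drug comparison captures only the last term. Normal growth and mRNA cannot set W − U to zero: Tet-off ARF2 cells pass both checks yet form hyphae poorly. For other genes, it must be measured. Assay the parent, conditional strain and a native-promoter add-back, with and without drug. If U matches W, use U. If a gap resists add-back, check the constructs. If it closes, count both terms and report U and R against W.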